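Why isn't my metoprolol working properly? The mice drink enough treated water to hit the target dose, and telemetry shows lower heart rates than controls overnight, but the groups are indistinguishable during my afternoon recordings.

The metoprolol is probably working, then wearing off. Mice drink mostly in the dark and clear it quickly, so little remains by afternoon. Resting mice also have less sympathetic drive to block, which narrows the difference further.

To separate these, compare plasma levels or the heart rate response to isoproterenol late at night and in the afternoon.

- If afternoon levels are low or the response matches controls, switch to a subcutaneous osmotic minipump, piloting the dose because it bypasses first-pass metabolism. For just a short recording window, dose 30 to 60 minutes beforehand, with vehicle controls.
- If the response is still blunted, blockade is intact, and you should compare heart rates at matched activity levels.

Stronger drinking water would mostly raise the overnight peak and could reduce intake.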